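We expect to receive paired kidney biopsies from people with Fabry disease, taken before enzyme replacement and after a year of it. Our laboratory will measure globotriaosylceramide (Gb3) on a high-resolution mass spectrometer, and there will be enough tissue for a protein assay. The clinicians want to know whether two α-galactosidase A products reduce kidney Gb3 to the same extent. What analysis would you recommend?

Find out which kinds of Gb3 respond before relying on their total. In male Fabry mice treated for eight weeks at 0.3–1 mg/kg, non-hydroxylated kidney Gb3 declines while hydroxylated Gb3 stays essentially constant. About half the total remains, and equal totals do not establish equal treatments. This is not established for human kidney or longer treatment, so check your own biopsies.

1. Scan positive ions over m/z 750–1600, matching protonated Gb3 within 2 ppm.
2. Assign species to zero, one or two extra hydroxyls. Ordinary d18:1/16:0 has zero, and each addition contributes 15.9949 Da.
3. Quantify against an internal standard, normalize to protein, and sum each class per biopsy.
4. As you have no saline group, express each class and the total relative to that patient's baseline, and calculate each class's share of what remains.
5. Regroup by chain length and unsaturation to see whether any persistence really follows hydroxylation.

If hydroxylated species are scarce or decline with the others, compare totals. If they are abundant and unchanged, report them separately and first try comparing the products on non-hydroxylated Gb3, alongside the total.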